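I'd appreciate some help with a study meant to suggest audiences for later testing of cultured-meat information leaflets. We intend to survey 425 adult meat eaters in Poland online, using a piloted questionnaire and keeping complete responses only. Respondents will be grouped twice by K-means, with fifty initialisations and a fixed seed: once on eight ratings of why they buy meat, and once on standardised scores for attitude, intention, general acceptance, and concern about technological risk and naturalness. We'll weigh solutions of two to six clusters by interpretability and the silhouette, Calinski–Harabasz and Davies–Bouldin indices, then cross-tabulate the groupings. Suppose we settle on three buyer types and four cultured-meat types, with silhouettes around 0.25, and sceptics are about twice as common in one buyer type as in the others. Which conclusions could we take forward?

Silhouettes around 0.25 indicate overlapping groups, probably convenient divisions of continuous attitudes. Fifty initialisations protect against a poor K-means solution, but they don't make the boundaries natural. That would matter if you wanted to establish distinct kinds of consumer or classify individuals confidently. To suggest leaflet audiences, you only need groups whose average motives and concerns differ usefully, and overlapping groups can do that.

The cross-tabulation is informative because the groupings use different questions, so the link isn't built in by shared items. It is also probably larger than sampling noise. As a rough illustration, with about 140 people per buyer type, 36% sceptics in one against 18% in the others is an 18-point gap with a 95% margin of about nine points. Report your actual counts and intervals, treating the percentages as descriptions of this online sample.

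You could therefore take forward three buyer profiles and four cultured-meat profiles as provisional audiences, along with the finding that reasons for buying meat are associated with scepticism among your respondents. The buyer type with twice the share of sceptics is a sensible priority for testing leaflets that address doubts. Use its buying motives and the sceptics' risk and naturalness scores to draft the messages, and let the later test establish which leaflet works for whom.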